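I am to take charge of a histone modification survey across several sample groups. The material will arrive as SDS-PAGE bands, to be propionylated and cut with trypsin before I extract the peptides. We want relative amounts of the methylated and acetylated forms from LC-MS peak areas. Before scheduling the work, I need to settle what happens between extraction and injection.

My habit would be 1% phenyl isocyanate for 60 minutes, as for solution digests. With histones out of a gel, though, that misses an appreciable fraction of the peptides, and nobody knows why. I'd be measuring weakened peaks while the rest of the signal sat at the unlabeled mass.

A stronger, longer reaction converts more, although it may still leave some behind. So my schedule will read: prepare 5% reagent fresh in acetonitrile in the fume hood, add 3 µl per 10 µl of buffered peptides, and incubate for 90 minutes at 37 °C.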